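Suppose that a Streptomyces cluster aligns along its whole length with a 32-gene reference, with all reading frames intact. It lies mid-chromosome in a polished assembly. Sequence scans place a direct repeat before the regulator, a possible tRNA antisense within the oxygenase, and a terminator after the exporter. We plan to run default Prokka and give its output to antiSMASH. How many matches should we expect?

Frameshifts from sequencing errors might come to mind, but the frames are intact.

More relevant is that two predictions claim the same place. When a fixed rule settles such conflicts, real exceptions lose regardless of their supporting evidence. In maize, similarly, demanding that a fertility mutation occur in every fertile descendant can eliminate the right gene over one plant with an independent mutation.

Prokka settles this conflict in favour of the RNA, whatever the strand. If it calls that tRNA, it discards the oxygenase. Expect 31 matches, assuming that the other genes are called normally, and a false impression of gene loss.

Change the input to the unannotated FASTA, and let antiSMASH call the genes with `--genefinding-tool prodigal`. The option has no effect on annotated records. All 32 should then appear, and the oxygenase should be recorded as present with an annotation conflict.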